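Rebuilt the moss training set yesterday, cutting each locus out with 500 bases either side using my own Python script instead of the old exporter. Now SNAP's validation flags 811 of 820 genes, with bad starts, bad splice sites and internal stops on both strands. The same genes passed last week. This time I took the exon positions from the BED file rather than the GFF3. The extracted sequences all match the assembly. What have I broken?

Almost certainly your exon starts are off by one. BED is zero-based with an exclusive end, whereas GFF3 and SNAP's ZFF are one-based and inclusive. Python slices follow the BED convention, so your sequences come out right while every exon's lower coordinate is one too small.

With the window cut as chrom[w:window_end], where w is its zero-based start, use:

- low = bed_start - w + 1
- high = bed_end - w

Don't add one to both. In short-format ZFF, write minus-strand exons with the high coordinate first. If you reverse-complement those loci instead, convert first, then map each position p to L - p + 1, where L is the window length.

To confirm, compare one gene from each strand with last week's ZFF, allowing for any difference in flanks. With a full 500-base flank, the lowest coding coordinate should be 501, and I expect yours says 500.

If some still fail after the fix:

- Check whether the BED exons include UTRs. SNAP wants coding segments only, so clip to thickStart and thickEnd in BED12.
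- Check genes near contig ends, where w must be clamped at zero and the flank is shorter than 500.

Regenerate all 820, including the nine that passed, and rerun fathom with -validate before training.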